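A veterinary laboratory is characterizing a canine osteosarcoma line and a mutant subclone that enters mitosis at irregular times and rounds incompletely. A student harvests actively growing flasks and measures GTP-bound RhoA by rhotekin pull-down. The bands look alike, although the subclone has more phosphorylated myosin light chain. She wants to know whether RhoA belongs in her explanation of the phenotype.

**1. Repeat the pull-down on synchronized cells, especially in G2. Which samples does this require?**

Each line needs an asynchronous vehicle control, a G1/S sample from a double thymidine block, and a G2 sample. For G2, start with about 9 µM RO-3306 for 16–20 hours and lyse as the block ends. Pilot the arrests in these dog cells, checking DNA content and survival, then compare lines within each condition in at least three independent experiments.

**2. Why do the original bands leave the question open?**

Only a minority of growing cells are about to divide. If one cell in ten had doubled activity, the whole flask would read just 10% higher, which a pull-down would struggle to resolve.

**3. What could she conclude from the new samples?**

An excess confined to G2 would suggest a premitotic RhoA defect. That pattern can follow Rac1 loss, but its generality is uncertain, so she should examine every fraction. Because arrest can itself change signaling, she should also test whether the ROCK inhibitor Y-27632 restores rounding in freely cycling cells.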